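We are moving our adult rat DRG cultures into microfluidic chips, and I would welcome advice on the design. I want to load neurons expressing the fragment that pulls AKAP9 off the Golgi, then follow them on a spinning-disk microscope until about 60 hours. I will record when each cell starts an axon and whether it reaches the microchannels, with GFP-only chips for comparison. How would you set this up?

Adult rat DRG neurons expressing that fragment lose viability over long cultures, and you should expect this in chips too. An empty channel could therefore reflect a dying neuron. Keep the fragment for short measurements in healthy cells, and load these chips with CRISPR knockouts and non-targeting controls. Verify AKAP9 depletion by staining, score axons only from living cells and count deaths on their own. The source of the harm is unsettled, and if it is AKAP9 loss from the Golgi, knockout may just postpone it. Attribute missing axons to an initiation defect only when both groups survive equally well.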